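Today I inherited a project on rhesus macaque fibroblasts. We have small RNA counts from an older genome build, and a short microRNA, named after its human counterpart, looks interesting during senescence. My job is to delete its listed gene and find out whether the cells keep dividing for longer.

I cannot assume that gene is the only source. Older builds omit most ribosomal DNA, which in humans matches some short microRNAs, including miR-1275. I will search the mature sequence against the most complete macaque assembly and a full ribosomal repeat, then realign with multimappers retained and ribosomal filters disabled. Any hit is just a candidate, since transcription does not prove mature output. The human findings are mixed and may not transfer, so I will compare mature RNA in sequence-confirmed clones and parental fibroblasts before interpreting their growth.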